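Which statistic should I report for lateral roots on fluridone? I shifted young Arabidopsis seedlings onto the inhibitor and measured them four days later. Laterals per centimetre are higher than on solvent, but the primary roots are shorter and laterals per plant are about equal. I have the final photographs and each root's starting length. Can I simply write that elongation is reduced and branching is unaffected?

Recount your photographs with each root divided where its tip lay at transfer. You can approximate that spot by tracing the recorded starting length down from the root–shoot junction. Report emerged laterals and length for the upper and lower segments, and compare upper with upper and lower with lower across treatments.

Equal totals do not establish that branching is unaffected. Moving seedlings onto fluridone raises the actual number of laterals on existing root, probably because auxin rises temporarily, and sharply lowers it on later growth. Adding those together can give you no difference. Laterals per centimetre mixes both changes with poor elongation, and restricting yourself to the lower segment would show only the suppression.

If the upper segment carries more laterals than its control, short roots cannot explain that away. You would need to stage primordia to tell extra initiation from faster emergence.

Four days is a reasonable scoring time, but the response shifts with time and conditions. On your next run, dot the plate beside each tip at transfer and photograph daily.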